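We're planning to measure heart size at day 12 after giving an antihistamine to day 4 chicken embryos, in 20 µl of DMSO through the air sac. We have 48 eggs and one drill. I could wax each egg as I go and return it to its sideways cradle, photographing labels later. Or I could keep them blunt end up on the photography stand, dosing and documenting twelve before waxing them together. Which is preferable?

Your options differ in what a subject is doing while you keep records. Once a concentrated dose has been placed near vulnerable cells, clerical time can become contact time. The cells may go on being injured until the liquid disperses or they are moved away.

At day 4 the embryo sits at the highest point of the yolk. On the photography stand it would probably be just below the DMSO, whereas tipping the egg sideways should carry it clear. That explanation is unproven, and the warning comes from practical experience, but even a few minutes upright reportedly increases deaths. Your second option therefore risks leaving fewer hearts to measure, in controls as well as treated eggs. The survivors might also be an unrepresentative set, and extra losses in a slowly photographed group could be blamed on the drug.

Use your first option, and make the interval from dose to cradle a matter of seconds. Label the shells and melt the wax before you begin. Drill one egg, release the 20 µl onto the intact inner membrane, seal it and lay it flat before touching another egg or the camera. Mix drug and vehicle eggs through the session. Take the photographs with the eggs lying down, and keep them that way on the trip back and throughout incubation.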